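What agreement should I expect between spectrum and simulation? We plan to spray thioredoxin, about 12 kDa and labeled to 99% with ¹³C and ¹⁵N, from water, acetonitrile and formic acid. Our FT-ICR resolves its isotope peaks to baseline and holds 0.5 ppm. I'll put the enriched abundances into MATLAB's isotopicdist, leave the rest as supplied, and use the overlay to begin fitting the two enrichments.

People often fear that overlapping peaks will distort the centroids at this size, but baseline resolution takes care of that.

The weaker link is that you are changing one input drastically while retaining everything chosen around its old value. Numerical methods have working ranges, just as instruments do, and may give no sign when you leave them. The calculated half of a comparison can then contribute most of the disagreement.

Be prepared for a mismatch above 15 ppm, or roughly 0.2 Da, even with an excellent spectrum. That size has little evidence behind it, and I can't tell you the sign. It would look like poor calibration, and a fit with tight matching would fail.

The source would be isotopicdist, which can misplace peaks this badly near full enrichment, probably because its Fourier window, point count and monoisotopic reference were designed for unlabeled molecules. Don't shift the curve by a fixed amount or assume that a wider window cures it.

Replace it with a direct centroid calculator, such as emass or js-emass. Take thioredoxin's unlabeled monoisotopic mass, add 1.0033548 Da for each carbon and 0.9970349 Da for each nitrogen, and confirm that a 100% simulation lands well within 1 ppm. Your measured peaks should then agree to within 1 ppm, which is the tolerance you need for fitting carbon and nitrogen together.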